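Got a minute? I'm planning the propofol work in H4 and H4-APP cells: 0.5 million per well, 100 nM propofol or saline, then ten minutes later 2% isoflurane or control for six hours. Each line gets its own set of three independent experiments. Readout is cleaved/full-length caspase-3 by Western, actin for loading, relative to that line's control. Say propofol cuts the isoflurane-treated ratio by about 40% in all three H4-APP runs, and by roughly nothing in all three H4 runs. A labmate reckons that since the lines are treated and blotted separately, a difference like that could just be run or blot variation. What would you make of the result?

The comparison is between two propofol effects, each measured within its own line and run. Differences in transfer, antibody strength or exposure largely cancel when treated lanes are compared on the same blot. Even a blot that favours cleaved over full-length caspase-3 applies that factor to both the saline and propofol lanes, provided the bands are in the linear range. Run variation would have to selectively lower the propofol lane by about 40% in all three H4-APP experiments and in none of the H4 experiments. That is unlikely for independent runs, and separate processing alone gives no reason for it.

What might not cancel is the size of the isoflurane response. If isoflurane barely raises cleavage in H4 cells, or the cleaved band sits at background, propofol has little to reduce. This is plausible, since APP overexpression can sensitise cells, but the planned controls will show it directly. It would affect the explanation for the difference without turning it into blot noise.

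The result should be read as a reproducible difference between the lines: propofol reduces caspase-3 cleavage under isoflurane in H4-APP cells, with no detectable reduction in H4 cells under these conditions. The within-run propofol effects should be compared directly between lines and shown beside each line's isoflurane induction. If H4 shows clear induction, propofol's protection differs between the lines. If it does not, the finding is that propofol protects the line that isoflurane injures.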